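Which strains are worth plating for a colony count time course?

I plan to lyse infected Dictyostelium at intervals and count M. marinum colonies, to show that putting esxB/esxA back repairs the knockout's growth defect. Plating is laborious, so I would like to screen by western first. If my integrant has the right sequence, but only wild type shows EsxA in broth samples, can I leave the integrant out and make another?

Screening by western is customary, but here it can cost you a perfectly usable strain. Integrated esxB/esxA can restore roughly normal multiplication in these amoebae even when broth samples give no EsxA band. How commonly that happens is unknown, so spend the plates and find out for yours.

Infect with integrant, knockout and wild type in parallel, confirm similar initial intracellular counts, and divide later counts by those values. Describe protein detection separately. If independent repeats put the integrant above the knockout and close to wild type, accept it as your growth complement.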